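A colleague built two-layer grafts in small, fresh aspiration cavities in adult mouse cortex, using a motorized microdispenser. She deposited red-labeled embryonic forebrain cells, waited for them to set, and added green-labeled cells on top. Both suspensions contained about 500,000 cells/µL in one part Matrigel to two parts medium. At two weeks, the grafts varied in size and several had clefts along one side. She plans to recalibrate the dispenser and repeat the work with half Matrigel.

The carrier may already be too rich, since surplus Matrigel can produce just this uneven fill and poor contact. She should try four parts medium per part of Matrigel in both layers. Although probably below the customary 3-4 mg/mL, this sets when densely loaded into a small cavity. The lower layer needs 20-30 minutes before she adds the upper. Because evidence is sparse and varies by laboratory, she should also test 1:3 and 1:5, checking clefts, area and vessels at two weeks. The latter may vascularize better but fill less.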